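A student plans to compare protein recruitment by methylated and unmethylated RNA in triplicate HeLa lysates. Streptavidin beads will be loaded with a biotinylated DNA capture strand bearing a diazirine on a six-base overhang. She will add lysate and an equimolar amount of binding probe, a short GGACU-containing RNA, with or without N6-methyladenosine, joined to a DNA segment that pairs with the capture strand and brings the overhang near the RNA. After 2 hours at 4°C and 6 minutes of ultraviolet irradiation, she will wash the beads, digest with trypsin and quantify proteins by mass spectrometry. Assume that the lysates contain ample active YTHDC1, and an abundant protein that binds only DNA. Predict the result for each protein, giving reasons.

The first thing I'd consider is whether the capture strand, biotin and bead obstruct the RNA. YTHDC1 holds the methyl group in an aromatic cage and contacts only a few neighbouring nucleotides. Blocking it would require that motif to be paired or buried, whereas your duplex forms on the DNA segment and the small diazirine sits on a flexible overhang. Some loss of yield is possible, but loss of recognition is unlikely.

The lysate also brings nucleases. RNase H needs an RNA–DNA hybrid, which this design doesn't deliberately create, and the cold slows other RNases. They would have to destroy most of the probe to erase the preference, so reduced recovery is more likely.

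Finally, the DNA and streptavidin are binding surfaces themselves. An abundant DNA binder can be retained and crosslinked, but both probes offer it identical DNA. It would have to obstruct nearly all the probes to hide YTHDC1, which is unlikely at ordinary bead loadings.

She should therefore find YTHDC1 clearly enriched with the methylated probe, because tighter binding holds more of it beside the diazirine during irradiation. The DNA-binding protein should appear in both samples, possibly strongly, at a ratio near one, marking it as background.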